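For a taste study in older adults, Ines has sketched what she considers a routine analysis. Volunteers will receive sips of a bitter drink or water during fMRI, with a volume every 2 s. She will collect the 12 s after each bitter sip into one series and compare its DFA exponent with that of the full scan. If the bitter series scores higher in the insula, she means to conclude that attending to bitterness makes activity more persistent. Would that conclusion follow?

It would not, because only one of her two series has been cut and joined. In young adults' visual working-memory fMRI, joining 10 s phase-locked segments generally raises the exponent above the intact run's, and most of the gap from rest disappears when rest is segmented and shuffled too. For taste, with her timing and participants, she should assume neither a rise nor an unchanged exponent. Whichever way her difference goes, she cannot credit it to attention.

The water trials provide the comparison she needs. She should take equal numbers of 12 s segments from bitter and water onsets and join each set in order, aiming for about 400 points apiece. Both should undergo DFA with quadratic detrending and windows taken from both ends. After averaging fluctuation functions across sessions for each region and drink, she should fit the log-log slopes over the same small scales.

I recommend dropping the full-scan contrast and reporting bitter minus water, globally and for every region including the insula, as a difference between drinks without a claim about fractal dynamics.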